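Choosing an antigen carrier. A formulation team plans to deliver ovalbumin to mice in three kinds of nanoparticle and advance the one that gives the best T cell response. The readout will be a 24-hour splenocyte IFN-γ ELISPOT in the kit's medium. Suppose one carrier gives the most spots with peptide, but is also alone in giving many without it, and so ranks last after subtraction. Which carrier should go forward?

The ranking must wait until that background is examined. Subtraction penalizes a carrier if the same cells form spots with and without peptide. Nor do the extra spots prove ongoing stimulation by the particles: after some immunizations, kit medium gives high background in only one group.

Assay cells from each carrier group in kit medium and serum-free base RPMI side by side, for 24 hours, with and without peptide. If RPMI alone clears the background and preserves recall, repeat the whole comparison in RPMI and choose the carrier from those counts.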